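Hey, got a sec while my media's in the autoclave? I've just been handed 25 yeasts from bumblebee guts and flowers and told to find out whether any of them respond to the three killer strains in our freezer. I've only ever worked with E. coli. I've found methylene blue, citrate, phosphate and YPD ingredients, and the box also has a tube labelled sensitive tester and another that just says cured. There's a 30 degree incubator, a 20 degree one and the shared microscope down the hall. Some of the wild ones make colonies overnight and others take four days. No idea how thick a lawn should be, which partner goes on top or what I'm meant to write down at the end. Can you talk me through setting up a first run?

Sure! The wild yeasts are the lawns, and the killers go on top. Make YPD with 2% agar, buffered to pH 4.5 with 0.1 M citrate-phosphate. Autoclave the buffer separately, mix, and add methylene blue to 0.003%.

Start slow growers three days early. Spread 100 µL of each yeast at about OD600 0.1, let it dry, then add well-spaced 5 µL spots of dense killer suspensions and the cured strain. That should be your toxin-free control, but ask which killer it came from. Include a sensitive tester lawn, run duplicates and use 20 degrees, since many toxins fail at 30.

Photograph daily for two weeks, scoring once each lawn fills in. Record clear zone width, blue (dead) cells and any extra growth or texture change, and check oddities under the microscope. Some yeasts respond without dying, forming a late, raised white ring rich in elongated cells, so compare cell shape beside the killer and cured spots before writing "no response detected". If the tester shows no clearing, check the pH and thin the lawn.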